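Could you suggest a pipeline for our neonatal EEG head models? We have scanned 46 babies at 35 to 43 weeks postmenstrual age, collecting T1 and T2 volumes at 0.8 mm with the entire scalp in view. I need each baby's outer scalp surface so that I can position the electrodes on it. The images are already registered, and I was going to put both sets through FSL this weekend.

Leave T2 out initially. Giving it to Betsurf can roughly double neonatal scalp error, in preterm and term babies alike.

Instead, select the T1 threshold maximising w0 × w1 × (m0 − m1)², with w the voxel proportion and m the mean intensity of each resulting class. Fill the mask in three planes and take a one-voxel boundary. Expect average accuracy like T1-only Betsurf's, with much smaller worst misses.

Support for this is narrow, so compare both with manual outlines spanning your ages. When means are similar, choose the lower 95th-percentile and maximum distances.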